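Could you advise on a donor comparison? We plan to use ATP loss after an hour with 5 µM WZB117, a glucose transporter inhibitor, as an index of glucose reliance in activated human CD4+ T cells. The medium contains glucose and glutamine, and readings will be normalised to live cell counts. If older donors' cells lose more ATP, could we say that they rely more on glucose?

Unequal cell numbers would be the usual objection, but your normalisation covers that. My concern is defining an index by what one blocker takes away, because any other contributor that it suppresses gets counted too. In binding assays, unlabelled competitor can strip a peptide-tagged antibody fragment even from receptor-negative cells, making receptor binding look greater than it is.

Respiration also supplies ATP, so your apparently glucose-reliant donors might really be those who depend most on mitochondria.

WZB117 can lower oxygen consumption from 1 µM, probably off-target, while fully inhibiting glycolysis only near 100 µM. This isn't seen everywhere, so test both age groups across that range. Record respiration for 25 minutes without glucose, then acidification after adding 1 g/L. Be prepared for no dose to block glycolysis alone, and in that event base your index on glucose withdrawal and add-back.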